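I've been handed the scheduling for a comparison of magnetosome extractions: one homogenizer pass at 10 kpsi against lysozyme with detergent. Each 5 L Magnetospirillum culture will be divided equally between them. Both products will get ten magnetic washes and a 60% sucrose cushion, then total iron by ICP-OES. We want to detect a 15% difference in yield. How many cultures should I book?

Variation between cultures is the obvious concern, but splitting each one between the methods largely cancels it. What bothers me is equating a sum with one of its terms. If another term is present, the answer is too big, and replication only makes it more precise. I remember that enzymes packed on a binding sensor can appear to hold their ligand weakly, probably because signal lost through cleavage is lumped in with ordinary unbinding.

My hidden term would be iron in unopened cells. I expect about 4% of cells to survive the homogenizer and about 10% the lysozyme, so the error would favour lysozyme in every pair. I could end up declaring the poorer lysis significantly better.

Such cells can stay in the product through the magnet and the sucrose, and as little as 25–45% of their iron may be magnetite. Assuming equal recovery of cells and particles, the overstatement works out at 25–45% for 90% lysis and 9–17% for 96%. Those are only estimates, but the gap could supply my whole 15%. So I'll book one pilot first, with stained-cell counts around each lysis and electron microscopy of both products. I'll thoroughly disrupt and rewash an aliquot of each, beside one that is only rewashed. Carryover should show as extra iron loss as the cells disappear. I'll set the replicate number once both arms give cell-free material.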